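To count the transmitter packets that a nerve releases, physiologists divide the muscle's response by the size of a spontaneous blip, supposedly one packet. At overexcitable fly synapses, those blips probably often contain several, making packets seem larger and fewer than they are.

Cell cataloguers face a comparable problem. When they sequence a tissue lining cell by cell, an RNA-rich "new type" with two identities is probably often two neighbours stuck together. The biology differs, but in each case several pass for one.

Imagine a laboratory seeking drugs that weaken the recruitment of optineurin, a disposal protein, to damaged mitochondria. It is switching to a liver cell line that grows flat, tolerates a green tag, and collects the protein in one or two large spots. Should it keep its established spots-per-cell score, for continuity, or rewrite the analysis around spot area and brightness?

The established score depends on more material making more objects. Where material converges, it makes bigger objects instead. Each spot here, like the oversized blip or the double cell, may hold several contributors. A drug could strip away much of their optineurin without changing the tally, and a useful lead would be lost.

This happens with parkin, another protein recruited to mitochondria. For optineurin it needs checking, by seeing which measures distinguish mild damage from a full stimulus. Merely distinguishing damaged from healthy cells is insufficient, as counts can do that and still overlook partial inhibition.

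The laboratory should therefore rewrite the analysis. It has no need to find the size of a single unit, as the physiologist must. It should add up the spot area in each cell, divide mean spot brightness by that of the remaining cytoplasm, and commit to these readouts before looking at the drug results.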